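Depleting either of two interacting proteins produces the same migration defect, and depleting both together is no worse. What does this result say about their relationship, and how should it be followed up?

The result suggests that the two proteins act in the same pathway and, given their interaction, probably as a complex that needs both to function. It does not establish their order or show that binding is required for migration. One protein might simply stabilise the other, or the assay might be unable to register a worse defect.

I would follow it up in this order.

1. Blot for both proteins after each single and double depletion. Partners often degrade when separated, so one knockdown may effectively be a double already. If the partner disappears while its mRNA is unchanged, stabilisation is likely. Keep total siRNA constant with a non-targeting control, and confirm that the double depletes each protein as well as the singles do.

2. Check that migration can get worse. An actin inhibitor such as cytochalasin D will define the assay's floor. If the single depletions are already there, adjust the duration or chemoattractant until residual movement is measurable. Check viability and proliferation too, especially in scratch assays.

3. Confirm specificity with two independent reagents per gene and rescue with resistant constructs at near-endogenous levels. Use knockouts or degrons if depletion is incomplete, because partial loss makes epistasis ambiguous.

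4. Test whether binding matters by rescuing with an interface mutant that is stable but fails to co-immunoprecipitate its partner. This is the most informative experiment: rescue by the wild type but not the mutant strongly supports a functional complex. A predicted structure can help you choose residues.

5. Look for order by expressing each protein, ideally in an activated form, in cells lacking the other. Rescue in only one direction suggests that the rescuing protein acts downstream, while no rescue is consistent with an obligate complex. Also check whether either needs the other for localisation.

If possible, track individual cells for speed, persistence and protrusion behaviour, since identical wound closure can conceal quite different defects.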